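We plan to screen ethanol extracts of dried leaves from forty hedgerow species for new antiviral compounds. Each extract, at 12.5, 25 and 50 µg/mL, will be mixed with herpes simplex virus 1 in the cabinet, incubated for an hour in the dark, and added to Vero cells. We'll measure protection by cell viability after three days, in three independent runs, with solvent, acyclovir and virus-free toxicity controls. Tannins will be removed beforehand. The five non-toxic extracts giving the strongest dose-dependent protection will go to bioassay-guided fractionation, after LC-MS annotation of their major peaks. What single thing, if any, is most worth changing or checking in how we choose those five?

The ranking is useful only if strong protection points to chemistry worth isolating. Solvent effects, toxicity and chance are covered by the controls and independent runs, and tannins, the most familiar nuisance, are removed. However, mixing extract with virus first favours anything that damages the HSV-1 envelope, so other common leaf constituents need considering.

Ethanol extracts of dried leaves contain chlorophyll breakdown products, including pheophorbide a, which tannin removal cannot be assumed to clear. These enter membranes and generate singlet oxygen in light, inactivating enveloped viruses. At an illustrative 0.5% of extract mass, a 25 µg/mL dose would supply about 0.2 µM pheophorbide, a plausible concentration for such activity. Laboratories report mixed results, however, on whether such small amounts account for a leaf extract's protection. The resulting protection could be reproducible, dose-dependent and non-toxic, satisfying every selection criterion.

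The dark incubation reduces this risk, but mixing and plating still expose the samples to cabinet or room light. These pigments may also retain some antiviral activity in darkness, although that point rests on recollection, and dimming the lights would then be an incomplete remedy. Since all forty species can yield them, the ranking could partly reflect how much chlorophyll degraded during drying and extraction.

The planned LC-MS would not reliably catch this, because a potent pigment can be a minor peak beside abundant, inactive flavonoids. Fractionation would then follow the activity faithfully, possibly to the same known compounds five times. Simply detecting pigments would not settle the matter either, since an extract could contain both pheophorbide and something new. The discriminating test is whether protection survives their removal.

The main avoidable risk is therefore rediscovering chlorophyll derivatives. Before choosing, the leading extracts should be depleted of these pigments by a small solid-phase cleanup, with pheophorbide removal confirmed by targeted LC-MS, and retested beside their parent extracts at equivalent doses. The five should be chosen on the protection that remains.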